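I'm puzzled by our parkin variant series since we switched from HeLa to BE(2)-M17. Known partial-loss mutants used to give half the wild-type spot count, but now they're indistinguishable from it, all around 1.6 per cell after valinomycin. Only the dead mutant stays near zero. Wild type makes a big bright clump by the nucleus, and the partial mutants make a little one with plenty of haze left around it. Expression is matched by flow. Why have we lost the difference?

Most likely the difference is still there, and spot count has stopped measuring it. In your M17 cells, the parkin-coated mitochondria gather into one perinuclear clump, so a big bright clump and a small dim one both score as one or two objects, and only the dead mutant stands out. The haze in the partial mutants is probably unrecruited cytosolic parkin, which is just what partial loss should look like.

Reanalyze the existing images for total spot area per cell and mean spot intensity divided by that of the same cell's remaining cytoplasm, subtracting background first. Cells without spots have zero area and no ratio, so report their frequency too. For the fraction of each cell's parkin that is in spots, sum the intensity inside all spots and divide by the whole-cell integrated intensity. Draw the cell outline from an independent channel if possible, because wild-type cytoplasm goes dim after recruitment. Use the same detection settings for every variant, with size limits that keep big clumps, and check for saturated clumps, which would understate wild type. If segmentation is awkward, the coefficient of variation of cytoplasmic pixel intensity is a useful alternative.

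Try it first on wild type, one partial mutant and the dead mutant. They should rank in that order, although the partial needn't land at exactly half in a different cell line.

If the separation is still narrow, the partial mutants may be catching up by your endpoint. Run a time course at 30, 60, 90 and 120 minutes with a TOM20 costain, measure mitochondrial relative to cytosolic parkin, and choose a time before wild type plateaus.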